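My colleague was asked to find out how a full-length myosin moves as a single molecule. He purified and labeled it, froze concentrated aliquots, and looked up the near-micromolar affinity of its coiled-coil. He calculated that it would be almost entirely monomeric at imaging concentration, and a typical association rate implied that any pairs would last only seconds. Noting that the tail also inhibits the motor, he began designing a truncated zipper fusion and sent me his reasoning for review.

I would put the existing protein on the microscope before cloning anything. His calculation applies once the diluted sample has settled. If his aliquots are well above Kd, they contain mostly dimers, which may persist long enough to film. His lifetime does not settle the matter, because association rates vary by orders of magnitude. Nor does tail inhibition, because the assay picks out the few molecules that move. Full-length myosin X faces all three objections and still gives usable runs without cargo when freshly diluted.

He should set up the actin chamber, take stock at well above Kd (around 10 µM for myosin X), dilute to a few nanomolar, and flow it in straight away. Every chamber needs its own dilution. He should then plot runs per actin length per minute against elapsed time, using unbleached fields, and also load a dilution that has been left standing. Fewer runs from the latter would support carryover, which remains a likely but unproven explanation.

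His motor might separate faster than he can load it. That would justify a fusion, though poorly chosen junctions can halve the speed.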